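Labels can move, so a place may glow without hosting the process under study. When injected cells are followed by PET, those that die release their radioactive metal, which collects in bone. The scan exaggerates how many cells settled there, and scanning more animals only makes the wrong estimate more precise.

**Exercise**

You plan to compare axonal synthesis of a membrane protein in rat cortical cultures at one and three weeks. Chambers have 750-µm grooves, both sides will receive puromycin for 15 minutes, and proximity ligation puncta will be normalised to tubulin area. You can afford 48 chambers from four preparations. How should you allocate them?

**Solution**

Replication cannot separate a label's source from its destination. Here axons, like bone, may collect signal from elsewhere, inflating local synthesis. An age difference in somatic export could then pass for a difference in axonal translation.

Puromycin confined to cell bodies can yield axonal puncta at this distance and duration, although the mechanism is unsettled. Change the labelling before buying replicates. For each age and preparation, give two chambers axonal puromycin only, two somatic puromycin only, and two axonal inhibitor followed by axonal puromycin. Keep the treated side at lower volume. Check for blank cell bodies in the first pair, and measure axonal crossover in the second. Compare ages using the first pair minus inhibitor background. Do not subtract crossover, since those cell bodies were never labelled.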